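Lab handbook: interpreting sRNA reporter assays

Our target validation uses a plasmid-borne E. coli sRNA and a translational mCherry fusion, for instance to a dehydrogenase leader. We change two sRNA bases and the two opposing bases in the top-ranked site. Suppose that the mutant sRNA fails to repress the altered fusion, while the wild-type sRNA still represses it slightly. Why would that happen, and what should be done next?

This pattern can occur despite direct pairing. It is established for one overexpressed OxyS mutant, whose altered bases correspond to two nusG sites, and changing both sites switches specificity. Most likely both sites pair, although the second change could instead correct misfolding introduced by the first. Other pairs need their own test.

1. Verify that the mutant sRNA accumulates, and redesign it otherwise. Target edits cannot make up for absent RNA.
2. Inspect the neighboring sequence, including upstream of the ribosome-binding site, for another match to the segment you mutated. The top-ranked site may not be the only one that matters.
3. Add fusions compensated at that match alone and at both matches, because both single changes can fail.
4. Run all four fusions with empty vector and each sRNA. Use each fusion's own empty-vector baseline, since edits can shift expression.
5. If none switches, investigate sRNA levels, folding and indirect effects, and try different top-site substitutions, because pairing is still undecided.
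6. If any altered fusion responds only to mutant and the original only to wild-type, record direct pairing. Claim no second binding site from this alone.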